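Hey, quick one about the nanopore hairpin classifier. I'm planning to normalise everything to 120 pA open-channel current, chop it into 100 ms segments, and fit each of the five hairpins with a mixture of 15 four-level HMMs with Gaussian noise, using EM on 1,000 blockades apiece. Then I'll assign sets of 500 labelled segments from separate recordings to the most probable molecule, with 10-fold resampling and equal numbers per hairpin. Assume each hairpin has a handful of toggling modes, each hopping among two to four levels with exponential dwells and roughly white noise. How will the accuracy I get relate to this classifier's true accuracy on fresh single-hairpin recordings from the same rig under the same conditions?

Let's start with what generates the signal and what we fit to it. Each hairpin has a handful of modes, each with two to four levels, exponential dwells and roughly white noise. That is essentially a mixture of hidden Markov models, so our model family suits the data. Fifteen components can cover a handful of modes, and a four-level model can represent a two-level mode by leaving states unused or duplicating them.

Could the spare capacity cause overfitting, or could EM settle on a poor optimum? Either could happen, though 1,000 blockades per hairpin is a reasonable supply for a few hundred parameters. More importantly, we score on separate recordings. A poor fit would lower the measured accuracy and the true accuracy together, so it wouldn't open a gap between them. To get appreciable optimism, we would need test data to influence the fit or the choice of model, and the plan doesn't do that.

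Next, let's ask how independent the test segments are. Pieces of one blockade may share a mode, and resampled sets may share segments, so the spread across ten rounds can understate our uncertainty. That affects the error bar without systematically shifting the mean. For scale, 500 independent calls at 90% accuracy give a standard error of about 1.3 percentage points, and four strongly correlated segments per blockade could roughly double it. We can allow for that by resampling whole blockades or recordings.

So we should expect the measured accuracy to be an essentially unbiased estimate of this classifier's accuracy on fresh single-hairpin recordings from the same rig under the same conditions, within sampling error of roughly a few points or less. We can report it as accuracy per 100 ms segment, averaged equally over the five hairpins.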